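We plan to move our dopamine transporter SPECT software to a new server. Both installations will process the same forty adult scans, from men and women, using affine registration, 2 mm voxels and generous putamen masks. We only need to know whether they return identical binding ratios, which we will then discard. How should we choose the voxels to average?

Your subjects differ in something besides binding that can feed the score, and that can create false contrasts between them. Disease genes, for instance, can look unusually connected partly because of the biological functions they belong to.

Here the extra ingredient is head size. Striatal volume grows only as intracranial volume^0.4, so affine registration gives small heads oversized striata, and a fixed hottest-voxel count inflates their ratios. Comparisons between people call for scaling the count by DET^0.6, where DET is the native-to-template determinant.

You, however, are comparing each scan with itself. Any inflation appears equally on both servers and cannot make matching calculations disagree. Average the usual 1,250 hottest voxels per side on both, and compare the outputs scan by scan.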